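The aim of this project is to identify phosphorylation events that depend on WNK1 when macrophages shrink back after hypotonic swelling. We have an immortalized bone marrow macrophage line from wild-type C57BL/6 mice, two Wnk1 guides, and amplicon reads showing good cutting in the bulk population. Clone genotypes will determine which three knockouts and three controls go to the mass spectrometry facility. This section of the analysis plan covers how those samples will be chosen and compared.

Clone genotypes arise from editing followed by weeks of survival and growth. WNK1 helps restore chloride and potassium, and without it, ion loss promotes NLRP3 activation. Nulls in our current line would probably die by pyroptosis, leaving wild-type and heterozygous clones despite good cutting. Profiling heterozygotes could miss WNK1 targets, since one allele retains enough function to restrain NLRP3. We will therefore proceed as follows.

1. We will change the parent. Our question does not require the inflammasome, so we will obtain ASC-deficient immortalized macrophages and verify that LPS plus nigericin releases no IL-1β. A line lacking NLRP3 or caspase-1 would also serve.
2. We will introduce lentiviral Cas9-GFP with Wnk1 exon 1 guides, sort fluorescent cells and grow single clones.
3. We will genotype 40 clones, planning on roughly a fifth being null. The probability of at least one null among n clones at frequency p is 1 − (1 − p)^n. The first screen will update p before any further round.
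4. A clone will count as null only if sequencing shows every allele disrupted and an immunoblot shows no WNK1. This large protein calls for a gradient gel and overnight cold transfer.
5. We will compare the swelling-induced change at each phosphosite between three nulls and three control clones from the same ASC-deficient parent, treating each clone as one replicate. LDH release will be measured in parallel to flag dying cultures.

Any follow-up requiring an intact inflammasome will use immortalized floxed Wnk1 CreERT2 macrophages. These will be expanded first, given 4-hydroxytamoxifen for 48 hours at a dose set by immunoblot, and assayed promptly beside treated controls.

Evidence for the cloning barrier is limited, and the cell death is inferred. If nulls remain scarce in the new parent, we will recheck editing efficiency there before booking instrument time.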